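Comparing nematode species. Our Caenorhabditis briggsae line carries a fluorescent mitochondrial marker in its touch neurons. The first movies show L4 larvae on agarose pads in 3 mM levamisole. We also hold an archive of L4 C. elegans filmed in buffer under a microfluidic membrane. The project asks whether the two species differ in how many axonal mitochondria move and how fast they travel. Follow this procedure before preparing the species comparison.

A direct comparison would credit the species with differences that the paralytic could have caused. In C. elegans touch neurons, this dose roughly doubles the moving fraction while cutting anterograde speed by about a quarter. The evidence covers one neuron type, stage and dose, so measure the effect in C. briggsae yourself.

1. Divide stage-matched larvae among membrane alone, levamisole on agarose, and membrane plus levamisole, using one membrane pressure. The third group separates drug from mounting. Begin with about 15 animals each.

2. Use one axonal region, movie duration and definition of movement, since each affects the count. At three frames per second, require at least 0.6 μm over five frames.

3. Verify that stationary mitochondria jitter less than this and that small, faint ones are equally visible in all groups. Jitter adds false movers, and poor images hide real ones.

4. Calculate each animal's moving fraction as movers divided by total. Calculate flux per hour per 100 μm as 100 × movers / (hours × micrometers observed). Give flux and speed by direction. Keep the measures apart, because they can shift in opposite directions.

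5. Test the fractions by analysis of variance with corrected pairwise comparisons. A combined group resembling the drug-only group implicates levamisole, whereas one resembling membrane alone points to mounting. Flux is noisier, so choose its sample size from pilot variance.

6. Compare the species under identical, preferably drug-free, restraint. This step matters most, and here it means refilming C. briggsae with the archive's settings. If drug is unavoidable, refilm both at equal dose and exposure, remembering that their sensitivity may differ. Never merge treated and untreated movies.

7. State the restraint in your report, because even mechanically held animals may differ from crawling ones.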